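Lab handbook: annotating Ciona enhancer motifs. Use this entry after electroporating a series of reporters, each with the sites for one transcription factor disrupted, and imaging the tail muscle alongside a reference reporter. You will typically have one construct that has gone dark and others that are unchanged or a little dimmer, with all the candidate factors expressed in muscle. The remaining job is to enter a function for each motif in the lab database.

1. Combine the silencing mutation with each mild one before entering any function. The dark construct may have lost protection against a repressor, whose own sites look inert or weakly activating while that protection holds.
2. Measure intact, single and double constructs together against the reference, so that brightness is comparable.
3. Subtract the dark single from each double. Restored signal, where the mild mutation alone gave no increase, means the essential sites block repression. Without rescue, enter "plausible activator", because an untested repressor remains possible.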